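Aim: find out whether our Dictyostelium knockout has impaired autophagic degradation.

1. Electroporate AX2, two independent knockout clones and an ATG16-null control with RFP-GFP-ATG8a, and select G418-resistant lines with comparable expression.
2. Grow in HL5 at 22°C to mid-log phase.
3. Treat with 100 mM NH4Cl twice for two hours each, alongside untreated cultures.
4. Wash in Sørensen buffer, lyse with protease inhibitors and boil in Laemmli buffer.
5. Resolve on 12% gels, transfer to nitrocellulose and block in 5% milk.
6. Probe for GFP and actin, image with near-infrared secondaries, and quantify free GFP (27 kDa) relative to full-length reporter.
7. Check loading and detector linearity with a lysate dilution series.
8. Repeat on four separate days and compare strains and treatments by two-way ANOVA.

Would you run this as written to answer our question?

Following one reporter molecule, I see it attached to an autophagic membrane, delivered to a lysosome and cut by proteases. Dictyostelium lysosomes are so acidic that even GFP is readily destroyed. Ammonium chloride at 100 mM sounds excessive, but here partial neutralization lets the fragment accumulate, so I would keep the treatment. Free GFP is nevertheless an intermediate, and a mild lysosomal defect could increase it, making the untreated comparison important.

Then the cell enters Sørensen buffer, which is mildly acidic and contains neither food nor ammonium chloride. A brief wash allows little starvation-induced autophagy, but ammonia leaves quickly and lysosomes can reacidify within minutes. While the cells spin or wait, the accumulated GFP may be digested. Protease inhibitors added at lysis come too late, and step 4 specifies neither time nor temperature.

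I also wonder whether the band represents cargo degradation. ATG8a is part of the machinery, so overexpressing it may alter the defect being tested. Tagged ATG8a can also collect in aggregates in autophagy mutants, changing its accessibility and recovery. Releasing 27 kDa GFP from the middle of this fusion requires cuts on both sides, while a single cut leaves larger products that your ratio ignores. Linker cleavage outside autophagy could contribute too. The ATG16-null strain would expose that background, but could not rescue an assay dominated by it. Clonal variation, unequal expression and detector saturation worry me much less, given two clones, matched lines and the dilution series.

I would make two changes before running this. First, use a cytosolic cargo with a single GFP, such as GFP-PgkA or GFP-Tkt1, in the same strains, so that cleavage more directly reflects bulk autophagy. Second, keep the wash brief and ice-cold, retaining ammonium chloride for treated samples until immediate lysis. I am moderately confident that the tandem reporter risks obscuring a real defect. I am less sure how much signal the wash would cost, but that loss is plausible and easy to prevent.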